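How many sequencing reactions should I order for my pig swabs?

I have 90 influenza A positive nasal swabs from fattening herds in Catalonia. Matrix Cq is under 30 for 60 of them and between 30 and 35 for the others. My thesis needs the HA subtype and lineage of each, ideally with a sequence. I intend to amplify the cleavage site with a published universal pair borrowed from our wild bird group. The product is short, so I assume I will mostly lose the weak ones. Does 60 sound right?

Best answer: Sixty is plausible if you change primers. With the borrowed pair, you could lose most of the collection, including swabs under Cq 25. A pair validated largely on bird viruses may fit European swine HA poorly. Your matrix Cq tells you how much RNA is present, but nothing about whether HA primers bind it, and a short product cannot compensate for poor binding.

Rather than trying another highly degenerate universal pair, make a pair for each lineage and mix them.

1. Download recent Spanish and neighbouring swine sequences. Build four separate alignments: avian-like H1, human-like H1, pandemic H1 and H3.
2. From each, choose primers giving about 180–230 bases across the cleavage site. Allow only a few degenerate positions and insist on well-matched 3′ ends. Shift any primer that fits its lineage badly.
3. Put all eight primers into a one-step RT-PCR at 0.2 µM each.
4. Hold at 48°C for 30 minutes and 94°C for 2 minutes. Cycle 45 times through 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. End with 2 minutes at 68°C. Adjust enzyme-specific steps for your kit.
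5. Gel-purify the bands, sequence them and compare with lineage references.

For ordering, estimate 60 × 0.9 + 30 × 1/6, or about 60 sequences. Those rates rest on little evidence, and mismatch is a probable explanation rather than a proven one, so revise after a pilot that includes all four lineages. When a strong swab gives no HA, try another segment. If that amplifies, examine your primer sites.

Should labels alone satisfy your supervisor, start with lineage-specific multiplex RT-qPCR, which copes better with weak swabs. Sequence its dropouts, update mismatched primers or probes, and confirm that both methods agree on a subset. Fine clade assignment will need longer sequences.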